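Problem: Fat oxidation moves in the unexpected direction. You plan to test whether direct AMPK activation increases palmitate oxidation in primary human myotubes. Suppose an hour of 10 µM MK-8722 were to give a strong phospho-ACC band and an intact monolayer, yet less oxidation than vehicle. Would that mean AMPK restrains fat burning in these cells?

Suspect the dose first. In serum-free C2C12 cells, an hour of 10 µM impairs respiration without noticeable cell loss, while 1 µM spares it. The limit in human myotubes is not established, so work low. Repeat with vehicle and 0.1, 0.3, 1 and 2.5 µM at constant DMSO, treating 1 µM as the first candidate. Find the smallest dose that strongly phosphorylates ACC, and measure oxygen consumption there. If respiration falls, step down or change activator. If it holds, provisionally adopt that dose and rerun the palmitate assay.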